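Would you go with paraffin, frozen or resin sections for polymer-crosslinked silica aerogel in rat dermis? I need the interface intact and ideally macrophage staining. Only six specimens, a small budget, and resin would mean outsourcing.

I'd use paraffin, which is cheap and good for macrophage staining, and accept some damage to the aerogel. Try one specimen first, or better, a spare disc wrapped in tissue.

1. Fix in buffered formalin for 24 to 48 hours, leaving the implant in place.
2. Bisect with a fresh razor and process half on a long schedule with vacuum, keeping the other half in 70% ethanol.
3. Cut chilled blocks at 5 to 7 µm onto egg albumin-coated glass and dry overnight at 37 °C. Polyurea-crosslinked aerogel readily detaches from charged slides during staining, whereas albumin can hold it through H&E.
4. Stain for CD68 (clone ED1), using citrate retrieval at about 80 °C to limit lifting. Albumin may not hold through this, so check retention and background on your trial specimen.

If the interface tears, outsource one or two reserved halves for resin, which preserves it best but complicates immunostaining. Frozen sections only make sense with tape transfer, since aerogel tends to shatter.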